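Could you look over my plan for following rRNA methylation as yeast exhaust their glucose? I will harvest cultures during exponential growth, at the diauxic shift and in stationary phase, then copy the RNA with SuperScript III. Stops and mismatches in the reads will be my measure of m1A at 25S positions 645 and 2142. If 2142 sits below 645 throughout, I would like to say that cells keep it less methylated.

That gap would not support your claim. With SuperScript III, these two positions give very different signals when equally methylated: 645 reads about right, while 2142 reads far too low.

For each harvest and position, add the stopped and mismatched reads, then divide by all reads reaching the position, including those that stop. Plot this as signal, taking it initially as a plausible floor on the methylated fraction. Describe trends over time as signal changes too, since it is not established that detection at a native site holds steady between samples.

Why would 2142 read low? Probably the enzyme more often passes its m1A and inserts the correct T, making a methylated molecule look unmodified. Your decision is the same whether or not that explanation holds.

To compare actual methylation, grow both single methyltransferase knockouts to each stage and purify their 25S rRNA, which retains one m1A site apiece. Quantify m1A by liquid chromatography–mass spectrometry with an isotope-labelled standard, and compare the ratio between sites with the signal ratio from those same preparations. Base any claim of lower methylation on the mass spectrometry.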